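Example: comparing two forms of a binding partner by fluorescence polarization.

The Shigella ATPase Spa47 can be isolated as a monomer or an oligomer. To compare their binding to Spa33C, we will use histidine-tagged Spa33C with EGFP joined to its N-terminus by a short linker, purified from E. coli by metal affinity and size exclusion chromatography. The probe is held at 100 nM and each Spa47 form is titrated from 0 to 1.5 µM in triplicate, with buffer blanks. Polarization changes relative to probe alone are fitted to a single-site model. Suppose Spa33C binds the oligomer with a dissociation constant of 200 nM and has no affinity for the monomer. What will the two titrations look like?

The first thing to consider is how much room your probe has to change. EGFP fluoresces for roughly 3 ns, while a fusion of about 40 kDa tumbles with a correlation time of roughly 20 ns, so the free probe is already highly polarized. Binding a Spa47 oligomer of around 150 kDa or more could add at most roughly 30 to 40 mP to a baseline above 400 mP. Linker motion will reduce that, but a short linker should pass on a useful part of the slowing. At 100 nM EGFP, a good reader resolves a few mP, so the window should be narrow but usable.

Spa47 could in principle stick to EGFP itself. To give an appreciable false curve below 1.5 µM, though, it would need an affinity of a few micromolar or tighter. EGFP is a soluble, fairly inert protein, and there is no particular reason to expect that here. Histidine-tagged EGFP alone at the top Spa47 concentration would be an easy confirmation.

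Your probe concentration is also half the dissociation constant, so binding removes some free Spa47. This shifts the midpoint from 200 nM to about 250 nM total Spa47, which is modest and does not affect the comparison. The quadratic form of the single-site equation corrects it, provided you express concentration consistently in binding sites.

You should see the oligomer give a rising, saturating curve, probably a few tens of mP or somewhat less in amplitude, with half the full change near 250 nM and about 88% of the probe bound at 1.5 µM. The fit should return a dissociation constant near 200 nM. The monomer titration should stay flat within noise, since this little protein barely changes viscosity, and it will yield no meaningful dissociation constant.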